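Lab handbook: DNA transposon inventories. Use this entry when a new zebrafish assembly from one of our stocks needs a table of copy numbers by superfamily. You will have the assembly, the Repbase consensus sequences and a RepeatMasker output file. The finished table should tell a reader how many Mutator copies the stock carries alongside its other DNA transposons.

1. Verify families before summing their hits. Repbase's nominally autonomous zebrafish Mutator entries fail to match Mutator transposases, so labels alone could yield thousands of unsupported copies.

2. Translate each Mutator consensus in all six frames, because coding fragments may lie in any of them. Include other unverified families that dominate the table.

3. Search against trusted transposases from diverse Mutator elements, hAT, P and other superfamilies. Omit the tested entries to prevent self-matches.

4. Run withheld intact and decayed Mutator controls. If these are missed too, a non-match cannot disprove a label.

5. For families without a transposase, first try linking their termini to a validated family, supported by matching target site duplication length, typically 8–11 bp. Real nonautonomous elements can fail protein searches.

6. Count a family as Mutator only if its catalytic DDE domain best matches Mutator or its link is clear. Reclassify clear matches elsewhere.

7. Put the remaining hits in an "unconfirmed" row. Because zero would assert absence, enter "none confirmed" for Mutator if no family passes.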